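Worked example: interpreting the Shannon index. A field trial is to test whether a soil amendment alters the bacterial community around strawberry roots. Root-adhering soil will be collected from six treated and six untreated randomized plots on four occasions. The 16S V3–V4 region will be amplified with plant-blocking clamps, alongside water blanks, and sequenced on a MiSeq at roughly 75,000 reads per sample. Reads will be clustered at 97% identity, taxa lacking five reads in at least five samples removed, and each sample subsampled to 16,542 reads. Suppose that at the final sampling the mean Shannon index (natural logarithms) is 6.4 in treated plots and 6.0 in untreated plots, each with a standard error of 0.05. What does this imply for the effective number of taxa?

Exponentiating the Shannon index gives the number of equally abundant taxa that would produce the same diversity. Here, exp(6.4) is about 600 and exp(6.0) about 400. The index entered ecology for counts of identifiable organisms, and its simple estimator relies on consistent categories and a sample covering most of the community's abundance. Uniform clustering supplies the categories, but soil's long tail of rare taxa makes coverage worth examining.

At 16,542 reads, many rare taxa will be missed. Shannon diversity, however, weights taxa by abundance, and this depth is roughly 27 to 41 times the effective numbers. The leading downward bias is approximately the number of taxa divided by twice the read count. For an assumed 2,000 to 4,000 retained taxa, that is roughly 0.06 to 0.12, perhaps somewhat more with a very long tail. Equal depth makes much of this bias common to both groups, and the more diverse group usually loses more. Shallow sampling is therefore very unlikely to have created a difference of 0.4.

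The prevalence filter also trims the tail, lowering absolute diversity. To manufacture the contrast, it would have to remove substantially more abundance from untreated plots. With a threshold of only five reads in roughly 75,000, met in any five of 48 samples, nothing suggests such an imbalance.

The treated plots thus hold about 600 effective taxa against 400, a ratio of exp(0.4), or about 1.5. The standard error of the difference is about 0.071, which with ten degrees of freedom gives a 95% interval for the ratio of roughly 1.3 to 1.7. The amendment raised effective diversity by about 50% at the final sampling. These figures are geometric means for the retained 97% clusters, and the increase could reflect greater richness, greater evenness or both.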